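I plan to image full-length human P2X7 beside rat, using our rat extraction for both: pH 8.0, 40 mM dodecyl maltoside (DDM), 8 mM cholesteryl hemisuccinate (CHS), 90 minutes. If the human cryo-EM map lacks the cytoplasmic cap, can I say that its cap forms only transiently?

You would be judging two subjects by a procedure built around one, which tends to flatter that one. Neuroscientists meet this when comparing activity patterns in real and simulated grid cells: keeping the busiest moments favours recordings, while random sampling favours simple simulations.

Your extraction is such a choice, and it favours rat, so a stable human cap could look transient. Human P2X7 needs more CHS than rodent P2X7. When it runs short, the cytoplasmic domains weaken or vanish although everything else reconstructs.

Use 40 mM DDM with about 17 mM CHS for the human membranes. For 50 mL, that is 1.02 g DDM and 517 mg CHS Tris salt. Then look for the cap in early 3D classes before interpreting its absence.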